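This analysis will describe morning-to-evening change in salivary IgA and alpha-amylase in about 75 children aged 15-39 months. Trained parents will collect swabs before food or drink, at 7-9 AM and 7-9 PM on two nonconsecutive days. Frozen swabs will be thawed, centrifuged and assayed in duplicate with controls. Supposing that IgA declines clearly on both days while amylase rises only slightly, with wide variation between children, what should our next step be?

A fall in IgA fits its accumulation during low overnight salivary flow, followed by daytime dilution. Amylase generally rises through the day, and a small, variable increase is plausible in toddlers, whose secretion is still maturing.

The two-hour windows could distort these changes, since the interval between samples can range from 10 to 14 hours. To create the IgA decline, however, variation within the windows would have to rival the morning-to-evening contrast and be systematically arranged on both days. That is unlikely, as every pair still compares early morning with evening. The more realistic effect comes from time since waking, because both proteins change quickly then. This could add scatter and somewhat alter the average amylase rise, but it should not overturn the overall pattern.

Differences in salivary flow could also contribute to both readings. A shared dilution effect cannot alone move them in opposite directions, so this mainly means that the results should be described as concentration and activity, without inferring secretion rates.

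The next step is to proceed with the descriptive analysis, fitting log values in a mixed model with sampling period, day and age, and allowing children to differ in level and change. Collection or waking times can be included where recorded. The report should give evening-to-morning ratios with confidence intervals and show whether each child's change repeats across days. It can describe a reproducible IgA decline and a weak, heterogeneous amylase rise, calling the latter inconclusive if its interval includes no change.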